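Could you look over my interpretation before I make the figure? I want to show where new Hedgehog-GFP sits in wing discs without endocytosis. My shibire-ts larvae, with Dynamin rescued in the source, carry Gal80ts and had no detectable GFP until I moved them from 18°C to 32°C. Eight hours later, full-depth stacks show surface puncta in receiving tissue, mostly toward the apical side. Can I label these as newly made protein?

Yes. That label becomes doubtful when Hedgehog was expressed before the block, because old protein or a greater dose may then produce basal membrane accumulation that fresh protein does not show. Your expression was off until the shift, so there was no earlier gradient to redistribute, and the straightforward reading holds.

Make the figure from the stacks you have. Show an XZ view with representative apical and subapical planes, and describe the puncta as sites where newly made Hedgehog-GFP accumulated during the eight-hour block.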